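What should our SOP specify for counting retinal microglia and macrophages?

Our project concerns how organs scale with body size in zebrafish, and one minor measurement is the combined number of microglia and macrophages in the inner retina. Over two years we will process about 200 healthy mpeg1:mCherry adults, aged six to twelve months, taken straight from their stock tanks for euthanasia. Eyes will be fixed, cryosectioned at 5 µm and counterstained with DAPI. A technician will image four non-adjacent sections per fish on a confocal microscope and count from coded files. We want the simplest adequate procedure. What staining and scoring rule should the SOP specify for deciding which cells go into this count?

Start with what the label marks besides the cells you want. The mpeg1 reporter labels both microglia and macrophages, which suits a combined count, so you do not need an antibody to separate them. In adult zebrafish it also labels some B cells. That matters in lymphocyte-rich tissues such as gut or kidney, but healthy neural retina should contain very few. Your fish come straight from stock tanks, with no injury or treatment to draw lymphocytes in. Circulating cells lie mainly in the vessels on the vitreal surface, outside the tissue being counted.

Next, consider whether red signal could be lost or imitated. Fixation can dim fluorescent proteins, but mCherry normally remains readily visible in fixed cryosections on a confocal microscope. Antibody amplification would add work and another source of variation over two years. Fixed eyes also have their own fluorescence, but the strongest comes from photoreceptors and pigment epithelium, outside your region. Occasional bright granules in the inner retina will not look like a cell body surrounding a nucleus.

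Sectioning creates fragments as well as slices. At 5 µm, one branching microglial cell can leave several separate red pieces, and counting each would inflate the result. DAPI solves this by letting you require a nucleus. It stains the neighbouring neurons too, so the red signal must surround that nucleus rather than merely pass beside it. Non-adjacent sections keep you from counting the same nucleus twice, and coded files keep knowledge of body size from swaying borderline calls.

Specify native mCherry fluorescence with DAPI and no additional staining. Count one cell for each DAPI-positive nucleus within an mCherry-positive cell body in the inner retina, whatever its shape, and ignore red fragments without a nucleus. Report these together as microglia and macrophages. I am confident this is adequate for your healthy fish.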